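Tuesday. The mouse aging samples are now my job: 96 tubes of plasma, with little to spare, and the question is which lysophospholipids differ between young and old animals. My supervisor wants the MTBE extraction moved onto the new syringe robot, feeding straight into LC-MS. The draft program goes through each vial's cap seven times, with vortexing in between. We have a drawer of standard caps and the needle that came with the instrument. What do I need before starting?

Seven punctures plus vortexing means I should assume that MTBE will touch every layer of the septum. Those standard caps are silicone under a thin PTFE skin. Once the skin splits, I will be extracting silicone along with my plasma, and the polysiloxanes could dampen weak lipid signals and steal fragmentation scans.

The most useful thing I can do is get bare PTFE discs. That ought to cut the siloxane peaks by a factor of a hundred or so. Red rubber backing would get me only about tenfold, and pre-slit caps probably would not help, as their silicone is exposed already.

Next I must check that needle. A blunt style 3 can core the discs, and a cone with a bottom opening still clogs sometimes. I want style 5, the cone with a side port.

I do lose resealing. To manage that, labeled standards go in before extraction, the tray stays at about 4°C, and nothing sits around or gets stored under a pierced disc.

For the program, I will take 25 µL of plasma to 800 µL in 50% methanol in a 2 mL vial. Then I add 750 µL of MTBE, vortex, spin, and draw about 520 µL of upper phase. A second pass with 600 µL of pure MTBE should let me draw about 860 µL. I cannot skip it without losing lysophospholipids, and I will avoid premixed solvent because it can split in the reservoir. I will tune both draws to the layers I see, leaving about 100 µL of organic phase at the end.

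I cannot be sure the gain carries over to our supplies, or that it means more identifications. Blanks with both cap types will get all seven punctures and every vortex, because an unpierced cap would look misleadingly clean. I will compare the 74.019 Da ladder, check for debris and leaks, and weigh pierced vials across the longest wait. Recovery, linearity, precision, and carryover come next, using spare plasma.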